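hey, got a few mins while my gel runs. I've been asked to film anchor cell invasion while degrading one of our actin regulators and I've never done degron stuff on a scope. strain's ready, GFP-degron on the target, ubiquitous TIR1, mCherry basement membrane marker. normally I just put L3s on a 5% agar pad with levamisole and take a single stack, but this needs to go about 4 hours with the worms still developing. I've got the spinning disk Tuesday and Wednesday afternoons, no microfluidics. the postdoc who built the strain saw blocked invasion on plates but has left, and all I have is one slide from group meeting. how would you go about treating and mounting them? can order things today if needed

I'd start depletion on plates and keep auxin in the pad. Order K-NAA, which is water soluble and more light stable than IAA, plus tricaine. Check the slide or strain record first, though, because TIR1(F79G) needs 5-Ph-IAA instead, at around 5 to 50 µM. IAA and K-NAA can give different phenotypes even when GFP clears, so match the postdoc's auxin and dose throughout if they're listed. If not, check on plates before Tuesday that K-NAA blocks invasion, and get some IAA as a fallback (with matched ethanol controls).

Put early L3s on seeded 4 mM K-NAA plates for two to three hours, or match the postdoc's timing if it's on the slide. Confirm that anchor cell GFP is gone, and start earlier if it isn't. Pick worms at the late P6.p one-cell or early two-cell stage and anesthetize them for about 20 minutes in M9 with 0.1% tricaine, 0.01% levamisole and 1 mM K-NAA. Mount on your usual pad containing the same mix, add a little OP50, and seal with VALAP, leaving a small air gap. Avoid azide, which stops development.

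Take mCherry and DIC stacks every five minutes at about 20°C, with low power and several positions. You'll need DIC to find the anchor cell once GFP disappears.

The main risk is that a stalled worm looks like blocked invasion, so only count animals whose vulval cells keep dividing. Use Tuesday to check that untreated worms breach by the four-cell stage, then film depletion on Wednesday. If controls stall, switch to staggered two-hour movies of fresh mounts.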